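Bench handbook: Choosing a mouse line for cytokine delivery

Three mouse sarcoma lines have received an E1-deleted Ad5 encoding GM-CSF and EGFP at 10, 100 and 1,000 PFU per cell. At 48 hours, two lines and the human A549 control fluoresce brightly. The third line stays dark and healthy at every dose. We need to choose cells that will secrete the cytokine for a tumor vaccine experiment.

This vector lacks E1, so transgene expression is the right basis for selection. Dark mouse cells deserve an E1A blot when an E1A-intact virus might have stalled after early expression, but this vector has no E1A to express.

1. Measure the EGFP-positive fraction of live cells against mock to rank useful transduction.
2. Choose the lowest dose giving strong expression, to preserve viability.
3. Confirm GM-CSF by ELISA, because the vaccine depends on secretion.
4. Set the dark line aside, since it shows no useful expression from this vector.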